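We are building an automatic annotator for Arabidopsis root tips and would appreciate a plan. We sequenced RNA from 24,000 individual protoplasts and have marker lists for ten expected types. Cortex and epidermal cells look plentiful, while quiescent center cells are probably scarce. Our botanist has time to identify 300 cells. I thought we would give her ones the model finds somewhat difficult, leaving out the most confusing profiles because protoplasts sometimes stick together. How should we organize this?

Keep the most confusing profiles in the queue, and handle stuck protoplasts in a separate step. Choosing somewhat difficult cells, say around the 75th percentile of uncertainty, sounds like a cautious compromise. On filtered data, however, expect it to do worse than random selection, while choosing the most uncertain cells usually does better. One unproven explanation is that a middle band misses rare types and hard boundaries without covering the population broadly.

1. Run a doublet detector on each library and remove the flagged profiles.
2. Score cells by mean marker expression for each of your ten types. Go through the types twice, taking the highest-scoring remaining cell each time, and have these 20 labeled. A random start would probably miss the quiescent center.
3. Compute about 20 principal components from normalized expression and fit a random forest to the labeled cells. It generally chooses better training examples than logistic regression.
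4. For every unlabeled cell, calculate H = −Σ p log₂ p, where p runs over its predicted type probabilities and zero probabilities contribute zero.
5. Give your botanist the ten cells with the largest H. If one looks like two cells joined together, she should discard it and take the next in order.
6. Add the labels, retrain, and repeat steps 4 and 5 until you reach 300.
7. Tally the labels by type as you go. An absent type that resembles a labeled one may never look uncertain, so search for it by its markers.

This advice is not established for heavy doublet contamination or unreliable labels, and the size of the gain in your roots needs measuring. If you have an annotated root dataset, compare this procedure with random selection at the same budget over about ten train-test splits. Use held-out balanced accuracy, which is the average recall across types. Put any gentler cutoff, even the 95th percentile, through that check before using it.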